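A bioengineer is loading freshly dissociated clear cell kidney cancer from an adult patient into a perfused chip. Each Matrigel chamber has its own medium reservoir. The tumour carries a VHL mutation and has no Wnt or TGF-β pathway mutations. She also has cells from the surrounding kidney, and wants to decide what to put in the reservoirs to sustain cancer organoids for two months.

**What should she perfuse?**

She should use medium with EGF but without A83-01 or R-spondin1. Those two help stray normal cells compete, and these cancers generally manage without them.

**Why not follow the genotype?**

VHL loss suggests self-sufficiency for EGF, yet most such tumours still need it supplied. Unmutated pathways likewise do not prove that a supplement is required.

**How can she confirm the choice?**

She should withdraw each factor from parallel tumour and normal chambers, compare counts with each tissue's fully supplemented control, and adopt omissions that hinder only normal cells.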